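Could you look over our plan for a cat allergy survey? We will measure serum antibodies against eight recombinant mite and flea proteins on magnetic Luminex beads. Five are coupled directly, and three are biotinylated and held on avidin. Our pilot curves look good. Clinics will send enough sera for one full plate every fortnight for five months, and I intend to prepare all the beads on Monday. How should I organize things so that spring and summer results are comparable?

Freeze Monday's beads at −80°C in single-run aliquots as soon as they are loaded and blocked. Over weeks in a refrigerator, less stable proteins drift, especially biotinylated ones on avidin. Some signals climb while others sink, which could look seasonal and defeats any plate-wide correction.

Suspend each region in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Glycerol is unnecessary. Count and dispense 60,000 beads per tube, enough for 96 wells at 500 each plus 25% excess. Make spares and exclude light.

Refrigerate one tube per region. On Tuesday, compare these with thawed tubes using triplicate dilutions of serum reactive to all eight proteins. Look for overlapping curves and a coefficient of variation between conditions generally below 10%. Any protein that fails needs small, fresh couplings.

For each plate, thaw, resuspend and pool one set, and never refreeze it. Include freshly thawed control serum and chart each antigen within its linear range. Five months fits the six-month working limit, but that limit reflects one laboratory's practice, so investigate movement in either direction.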